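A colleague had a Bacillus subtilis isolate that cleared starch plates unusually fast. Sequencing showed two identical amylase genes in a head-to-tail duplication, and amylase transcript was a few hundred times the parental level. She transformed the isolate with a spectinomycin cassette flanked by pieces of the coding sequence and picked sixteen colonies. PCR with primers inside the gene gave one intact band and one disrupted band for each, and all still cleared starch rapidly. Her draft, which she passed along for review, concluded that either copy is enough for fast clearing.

Find out which copy carries the cassette in every clone. Use a reverse primer beyond the insertion site, paired with a forward primer upstream of the whole duplication for the first copy, or spanning the new junction for the second. The cassette lengthens the product from the copy it occupies. Confirm also that the duplication survived transformation.

The draft assumes that sixteen colonies must include both knockouts. However, identical copies can yield mutants at very different rates, and internal primers give the same bands whichever was hit. Every clone could still have an intact version of the one copy responsible for fast clearing.

Next, inspect what lies upstream of each copy. The first usually retains its native surroundings, while the junction may place the second behind a strongly transcribed gene, in the same orientation and with no terminator between them. Her expression data already suggest a difference, since duplication alone predicts only about twice the transcript.

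Then count insertions per copy in about a dozen clones from separate transformations, because colonies from one culture may be siblings. If both mutants appear, compare their starch clearing directly. If one is absent from n independent clones, the 95% upper bound on its share is 1 − 0.05^(1/n), or 22% for twelve. At a true share q, finding it with 95% confidence takes ln(0.05)/ln(1 − q) clones, which is 299 at 1%. The share could also be zero.

One-sided recovery therefore calls for a new approach. A homology arm in sequence unique to the missing copy's position is worth trying, though unproven. Meanwhile, compare reporters with no promoter, the native promoter, and the junction plus that promoter, checking growth because reporter burden can distort the comparison.

For now, she can call only the copy actually disrupted dispensable in this plate assay. A stronger junction reporter would implicate the second copy, but establishing necessity requires its knockout. Failure to recover that mutant does not demonstrate lethality.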